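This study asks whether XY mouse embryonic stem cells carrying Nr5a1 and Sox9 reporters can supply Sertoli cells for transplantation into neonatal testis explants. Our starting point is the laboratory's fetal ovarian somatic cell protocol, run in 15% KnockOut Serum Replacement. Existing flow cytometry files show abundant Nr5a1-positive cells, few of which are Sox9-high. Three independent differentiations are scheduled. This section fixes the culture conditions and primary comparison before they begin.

We will add 20 μM IWR1 on day 4, retaining 20 ng/mL BMP4 and 2 ng/mL FGF9, and reduce serum replacement to the reportedly better 10%. The unmodified protocol feminizes even XY cells, and WNT inhibition is enough to redirect them. Extra FGF9 cannot substitute. BMP4 stays despite its pro-ovarian embryonic role, because functional Sertoli-like cells develop in its presence and withdrawal is untested. The primary comparison will be the day 8 fraction of Nr5a1-high, Sox9-high, PDGFRα-negative cells against matched cultures lacking IWR1, with AMH and PAX8 staining to verify identity.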